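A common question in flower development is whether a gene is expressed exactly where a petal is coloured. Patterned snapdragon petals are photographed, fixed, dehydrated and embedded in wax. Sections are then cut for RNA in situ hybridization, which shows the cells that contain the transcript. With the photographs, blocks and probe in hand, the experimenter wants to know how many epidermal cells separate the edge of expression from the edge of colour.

The usual approach takes the colour edge from the fresh photograph and the expression edge from the section, which mixes biology with geometry:

Apparent offset = true offset + matching error.

The photograph shows a curved surface, whereas the section is a shrunken slice from an uncertain position. Matching error can therefore exceed the offset of interest. Most of it disappears if both edges come from one section.

When, then, does a section contain colour? Anthocyanins and aurones are dissolved in vacuoles, so one might expect them to wash out before any section exists. Yet in snapdragon, magenta and yellow can survive fixation, dehydration and embedding. They vanish during dewaxing and later processing. It follows that the section must be photographed while it is still in wax.

1. Keep fresh photographs as a backup, although blocks without them remain usable. Embed new tissue without eosin, which could hide pigment.
2. Cut across the boundary, mount, dry and inspect unstained in brightfield. Colour should occupy the expected layer, spare white regions and agree between neighbouring sections.
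3. Photograph every section at fixed exposure and white balance, taking overviews and close-ups with landmarks. Record position and orientation.
4. Check the images before dewaxing, since they cannot be retaken.
5. Hybridize, including a sense control to expose residual pigment, and photograph the same fields.
6. Align on veins or distinctive cells. Aligning on the boundaries would force agreement.
7. Mark each edge independently and count the intervening cells in several flowers. Estimate error from landmarks left out of the alignment, and call smaller offsets unresolved.

A real offset may reflect timing, because pigment can outlast RNA. Evidence for retention is only qualitative, so test your own protocol and compare with fresh tissue before claiming precision of a few cells. If colour is missing or smeared, use fresh photographs with traceable landmarks.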